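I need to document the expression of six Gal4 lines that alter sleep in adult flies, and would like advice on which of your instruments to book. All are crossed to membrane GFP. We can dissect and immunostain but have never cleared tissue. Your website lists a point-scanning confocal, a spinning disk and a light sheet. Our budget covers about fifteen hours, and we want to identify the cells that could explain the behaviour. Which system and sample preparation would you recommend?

Book the point-scanning confocal. It resolves cells and fine processes well in fly whole mounts, with no specialist clearing.

- Dissect brains with ventral nerve cords, about five per line, since cord neurons can also alter sleep, and changes during and after activation may depend on different cells.
- Fix in 4% paraformaldehyde for 20 to 30 minutes, then stain with anti-GFP and nc82 for two days each in primary and secondary antibodies.
- Mount in Vectashield with spacers.
- Allow one hour for setup, nine for 20x stacks at 1 to 2 µm steps, and five for 40x detail.

The spinning disk is better if you need many more specimens, while the light sheet isn't worth the preparation here. Check FlyLight for existing images and prescreen your slides to save time. Cells shared between lines are your best candidates to test with split-Gal4s. If a line labels the cord, suppress that expression with tsh-Gal80 and see which sleep changes remain.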